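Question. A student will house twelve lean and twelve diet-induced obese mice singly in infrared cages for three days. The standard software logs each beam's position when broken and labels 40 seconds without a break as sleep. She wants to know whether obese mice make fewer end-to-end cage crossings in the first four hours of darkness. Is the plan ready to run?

Model answer. The software applies a rule established in one class of animal to another, which can pull the second class's results toward those of the first. Indeed, beam scoring can hide the extra sleep that EEG reveals in obese mice, at cutoffs of 20, 30, 40 or 50 seconds. Her sleep labels may well be wrong.

To mislead her, however, those labels must enter the answer. Crossings come straight from the order in which beams break, and relabelling every pause would neither add nor remove one.

The plan is ready. She should total each mouse's crossings over the four hours, compare the groups, and report the result as locomotor activity.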